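At first glance, you'd say that biotin-tagged tissue is useless for protein capture once an avidin-based stain has occupied its tags. Yet sections stained with Deep Space Black give much the same protein profiles as unstained ones. Hot detergent probably unfolds the avidin, while the covalently attached biotin stays in place.

The general point is that a method depends on one small property, and that property can come through a treatment that seems to spoil the specimen. Now let's visit a dairy laboratory.

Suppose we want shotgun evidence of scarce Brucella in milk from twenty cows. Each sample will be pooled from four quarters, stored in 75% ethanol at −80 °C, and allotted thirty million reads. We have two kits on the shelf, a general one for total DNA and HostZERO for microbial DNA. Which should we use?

Again, an earlier treatment appears to disqualify a later one, and such appearances often make us give up too soon. HostZERO breaks host cells and digests exposed DNA. Ethanol is our stain, and the protection of bacterial DNA is our biotin tag. If you presume that protection gone, you choose total extraction, get over 95% cow reads, and may call an infected animal negative.

Start with HostZERO. Ethanol-stored milk can still yield detectable Brucella at around 20–30 cells/mL. We don't know why, and unlike a masked tag, digested DNA can't be recovered, so pilot on split samples, including unspiked milk and milk spiked before preservation. Spin down 4 mL at 16,000 × g, remove the liquid thoroughly, take up the pellet in 200 µL PBS, and deplete before bead beating. Sequence blanks for both kits before believing any gain in Pseudomonadaceae. Stay with depletion if Brucella reads per million increase and stand clearly above background.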